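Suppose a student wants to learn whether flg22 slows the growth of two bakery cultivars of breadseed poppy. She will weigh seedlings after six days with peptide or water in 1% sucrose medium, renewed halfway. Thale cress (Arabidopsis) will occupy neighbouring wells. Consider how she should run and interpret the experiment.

1. If only Arabidopsis were inhibited, would the poppies be insensitive?

That would not follow. Most responsive poppy cultivars show no clear inhibition in renewed sucrose medium. Arabidopsis confirms only the peptide's activity.

2. Which conditions reveal poppy's response?

Sucrose-free medium that is never renewed reliably leaves treated seedlings about 25% lighter than their own water controls.

3. Could she just remove the sugar?

Whether sugar or renewal accounts for the difference is unresolved, so she should drop both and then compare peptide with water within each cultivar.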